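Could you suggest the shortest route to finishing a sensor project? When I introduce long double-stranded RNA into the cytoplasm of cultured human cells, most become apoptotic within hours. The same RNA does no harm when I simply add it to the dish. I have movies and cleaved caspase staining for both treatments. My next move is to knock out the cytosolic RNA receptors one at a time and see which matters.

Your harmless dish treatment leaves an endosomal contribution open. TLR3 can signal through TRIF while cFLIP keeps caspase 8 quiet. In HeLa cells, it takes a PKR-driven translation block to remove that protection, so testing external RNA alone underestimates what the pathway can do.

First, put TRIF and PKR/TRIF knockouts beside your wild-type, PKR and MAVS lines, and score individual recipients throughout hours 3 to 24.

Second, rebuild the response from its parts. Express gyrase B–PKR in PKR-null cells and give vehicle, 10 nM coumermycin to activate the fusion, 5 µg/ml poly I:C in the medium, or both. Include a kinase-dead fusion, and raise coumermycin to check that partial killing has plateaued.

Multiply the two single-treatment surviving fractions, each normalised to vehicle. Combined survival below that product suggests synergy, which should vanish when TRIF is deleted.

Your cells may differ from HeLa in TLR3 and cFLIP levels. Until you have tested them, say only that cytoplasmic delivery induces apoptosis.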